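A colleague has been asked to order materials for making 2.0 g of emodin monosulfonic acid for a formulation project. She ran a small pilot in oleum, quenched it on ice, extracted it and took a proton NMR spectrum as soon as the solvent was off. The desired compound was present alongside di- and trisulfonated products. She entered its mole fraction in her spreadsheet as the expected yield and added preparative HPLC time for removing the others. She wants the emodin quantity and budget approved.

An order based on this spreadsheet would probably buy too much emodin and pay for an unnecessary separation. It counts the polysulfonated material as waste, although that material is a source of the product. Away from oleum, the extra sulfonic acid groups come off, presumably by acid-catalyzed hydrolysis. In acetonitrile/hexane this takes about three hours at room temperature and leaves essentially one monosulfonic acid. The budget need not assume a surviving disulfonated fraction, because that disappears along with the trisulfonated one.

She should obtain the planning yield from a pilot that includes this conversion.

1. Stir 1 mmol of emodin in about 8 mL of oleum for 24 hours at room temperature. Quench onto ice, extract into ethyl acetate, dry and concentrate. Neutralization or rigorous drying could slow what follows.
2. Record an immediate spectrum with an internal standard, noting how long ago the quench was.
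3. Stir the undivided residue in acetonitrile/hexane, and sample both liquids and any solid after one and three hours.
4. Follow the composition with xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), where I is a resolved integral and n is its proton count. The product should increase relative to the standard, without emodin reappearing.
5. When polysulfonated signals are absent, chromatograph on silica with 10:1 ethyl acetate/ethanol. Confirm three aromatic protons and [M−H]⁻ at m/z 349.00, and assign the position by two-dimensional NMR.
6. Weigh the product and calculate the fractional isolated yield, Y.

The emodin required is 2.0 g × (270.2/350.3)/Y, using the molar masses of emodin and the product. A provisional yield of about three quarters implies roughly 2.1 g of emodin and 60 mL of oleum, before any reserve. Her own value should replace that estimate before approval. It is not known how much solvent, water and acid each contribute, and a larger workup may change the timing, so she should also book NMR time for the full batch.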